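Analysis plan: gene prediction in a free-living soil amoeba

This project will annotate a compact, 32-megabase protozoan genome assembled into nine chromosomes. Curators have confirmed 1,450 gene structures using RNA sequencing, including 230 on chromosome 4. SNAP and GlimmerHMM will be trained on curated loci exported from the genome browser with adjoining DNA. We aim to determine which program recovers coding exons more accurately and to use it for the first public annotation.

Rationale. Flank length will be selected per program before any other setting, because it can influence accuracy as much as training set size. A common 1,000-base export could handicap SNAP by up to roughly ten exon points without hurting GlimmerHMM, distorting the comparison. Support for particular lengths is limited, so we will measure the response here.

Partition. Chromosome 4 will be reserved for testing. Of the other genes, 220 will serve for tuning and 1,000 for training.

Training. Identical genes will be exported with flanks of 250, 500 and 1,000 bases, with coordinates shifted and gene counts verified. Each program will be trained on each export and run across the chromosomes bearing tuning genes.

Endpoints. Scoring will be confined to curated start-to-stop intervals. Exons matching at both boundaries will be divided by reference exons (sensitivity) and predicted exons (specificity). Whole-gene scores will not guide selection, since they can stay flat while exon accuracy falls.

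Decision. Each program will retain its best length, subject to a stable ranking under resampling of training genes. Chromosome 4 will then be scored once. Any enlargement of the training set will reopen the selection.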